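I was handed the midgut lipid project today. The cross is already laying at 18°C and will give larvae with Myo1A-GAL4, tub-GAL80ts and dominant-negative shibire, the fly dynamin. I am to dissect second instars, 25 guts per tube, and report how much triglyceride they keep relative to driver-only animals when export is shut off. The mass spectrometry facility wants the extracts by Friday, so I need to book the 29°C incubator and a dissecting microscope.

My instinct is to warm them for a day so repression lifts completely, but I would be measuring after the phenotype had faded. With dynamin blocked, droplets pile up in 3 to 6 hours and are much diminished at 24. Perhaps uptake stops too, though that is unproven. I could end up reporting no retention at all.

I will therefore shift at 08:00 and dissect at 14:00, offsetting later tubes and controls so each gets 6 hours. Since the exact peak is unknown, I will stain spare larvae at 3, 6 and 9 hours beforehand.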